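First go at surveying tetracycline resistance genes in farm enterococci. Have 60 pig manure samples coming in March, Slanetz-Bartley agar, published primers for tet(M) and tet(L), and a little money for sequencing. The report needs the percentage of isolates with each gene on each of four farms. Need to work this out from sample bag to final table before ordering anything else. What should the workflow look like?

I'd test three isolates per sample by PCR, giving 45 per farm if sampling is even.

1. Collect from different pens, keep chilled and process within 24 hours.
2. Homogenise 10 g in 90 mL saline, dilute tenfold to 1:100,000 and spread 100 µL of each dilution on Slanetz-Bartley. Incubate at 37°C for 48 hours. Omit tetracycline, which would inflate your percentages.
3. Randomly pick three pink to maroon colonies, restreak twice, and freeze bile aesculin positive, catalase negative isolates in 20% glycerol.
4. Boil colonies in 100 µL water for 10 minutes, spin, and use 2 µL per 25 µL PCR.
5. Run an Enterococcus tuf PCR to confirm genus and template quality, then each tet PCR under published conditions, with positive, negative strain and water controls.
6. Sequence two or three products per gene to check identity. Trace DNA can give correct products even after restreaking, so check faint positives and a few strong ones by qPCR against tuf. Expect roughly one or more copies per genome in carriers, and don't count those around a thousandfold lower. Without qPCR or genome sequencing, report faint positives as unconfirmed.
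7. Tabulate confirmed enterococci per farm, with numbers and percentages carrying tet(M), tet(L), both or neither. Any confidence intervals should allow for isolates sharing a sample.

Order bile aesculin and BHI agars, peroxide, glycerol, cryovials, genus primers, gel supplies, control strains, qPCR primers and mix, and mastermix for 700 reactions, and check you have agar for 300 plates. Add 30 µg tetracycline discs if you also want phenotypes. Pilot two samples before March to narrow the dilutions.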